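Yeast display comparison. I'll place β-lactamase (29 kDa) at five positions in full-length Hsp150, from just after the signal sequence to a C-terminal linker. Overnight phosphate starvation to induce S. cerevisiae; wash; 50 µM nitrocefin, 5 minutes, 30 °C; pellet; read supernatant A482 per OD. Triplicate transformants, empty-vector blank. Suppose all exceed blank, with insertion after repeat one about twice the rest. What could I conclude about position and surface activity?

The assay reports enzyme that stays with washed cells and is accessible to nitrocefin. Nitrocefin enters intact yeast poorly, so five minutes of hydrolysis should mainly reflect enzyme outside the plasma membrane. The empty vector accounts for background, and dividing by OD accounts for cell quantity.

Could a 29 kDa insert prevent covalent attachment at some positions? Hsp150 links to β-1,3-glucan through glutamines in its internal repeats, so an insert might disturb a nearby attachment site. However, the protein has many repeats, and all five constructs retain them. Hsp150 that fails to attach also tends to pass into the medium, which is removed by washing before substrate is added. Poor anchoring would therefore mainly lower that construct's reading. That would be a real effect of position on surface activity, which is what is being compared.

For anchoring to make the ranking misleading, the best construct would need a large, loosely held pool that survived washing and supplied about half its signal. Nothing here points to that, and even such a pool would be active enzyme at the cell surface. The assay does not identify the linkage, but the comparison does not depend on knowing it.

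The constructs share the carrier, reporter, induction and handling. A twofold difference that holds across three independent transformants is therefore reasonably attributed to insertion site. It could arise through more enzyme being displayed, better folding or better substrate access, and these readings do not separate those routes.

Conclusion: all five positions support active β-lactamase at the cell surface, and position affects how much activity is displayed. Insertion after repeat one is the best of those tested, giving about twice the surface activity per OD under these conditions, and is the construct to take forward.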